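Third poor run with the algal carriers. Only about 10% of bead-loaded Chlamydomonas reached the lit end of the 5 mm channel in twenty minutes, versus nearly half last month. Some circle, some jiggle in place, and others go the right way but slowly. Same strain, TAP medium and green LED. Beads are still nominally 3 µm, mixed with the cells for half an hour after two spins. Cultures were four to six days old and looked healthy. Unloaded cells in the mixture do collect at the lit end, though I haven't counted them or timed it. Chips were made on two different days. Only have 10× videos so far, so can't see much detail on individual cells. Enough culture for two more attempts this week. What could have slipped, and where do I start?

My best bet is that the bead loading has changed, leaving more beads, clumps or beads on the flagella. Circling suggests one hindered flagellum or a lopsided load, jiggling suggests tethering or two hindered flagella, and slow progress suggests excess cargo. Since unloaded cells still arrive, the light and phototaxis are at least partly working.

Before spending either attempt, load a small aliquot and examine it at 40× in phase contrast, along with the bead stock alone. Score about 50 cells for bead number, position and intact flagella, using a little Lugol's to stop them. Check whether the bead lot or surface coating changed. If you find clumps, wash and briefly sonicate the beads, or use fresh stock. If cells are overloaded, count both cells and beads, since the same volumes give different ratios as culture density changes. Try your usual ratio, a third and a tenth, aiming for one bead on the cell body.

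Next most likely is weaker swimming from handling or culture age. Compare drops taken before spinning, after spinning and after mixing without beads, timing their response to the LED. If handling slows them, spin at about 500 g for three minutes, resuspend with a wide-bore tip, and allow one to two hours for flagella to regrow before loading. If they are slow from the start, use a two to three day culture, since four to six days in TAP can be stationary phase. Start that subculture today.

Sticky chips come third. If carriers swim on a BSA-coated slide but jiggle in the channel, block it with 1% BSA for 30 minutes and rinse.

For the first attempt, run your usual and best revised loading beside a bead-free control, using one chip batch and last month's LED intensity and time of day. Count loaded and unloaded arrivals at 5, 10 and 20 minutes. Use the second to confirm the winner or, if neither works, try the young culture with fresh 1 to 2 µm beads.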